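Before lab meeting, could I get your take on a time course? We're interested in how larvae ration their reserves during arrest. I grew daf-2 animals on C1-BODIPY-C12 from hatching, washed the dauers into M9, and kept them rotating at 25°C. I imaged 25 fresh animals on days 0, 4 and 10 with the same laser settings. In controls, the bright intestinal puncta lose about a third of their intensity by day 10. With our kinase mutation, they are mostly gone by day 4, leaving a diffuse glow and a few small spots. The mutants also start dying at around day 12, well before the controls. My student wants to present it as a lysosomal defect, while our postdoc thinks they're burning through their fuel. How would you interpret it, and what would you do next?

I favour your postdoc's reading. Bright BODIPY puncta are mostly lysosome-related gut granules in late non-dauer larvae, but in newly formed daf-2 dauers they are mostly lipid droplets, and early loss followed by death fits a failure to ration fat. AMPK-deficient dauers behave much like this because the lipase ATGL-1 is unrestrained. However, you have measured dye, which can also redistribute or leak, and what it labels by days 4 and 10 is less certain, so the remaining spots may be gut granules. I'd present it as "accelerated loss of labelled stores, consistent with premature fat depletion".

I'd do these next, in order:

- Stain fixed animals with Oil Red O on days 0, 2, 4 and 10, ideally backed by triglyceride measurements per worm. This shows whether fat really disappears and whether mutants start with less.
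- Check SDS resistance and pumping, since mutants that fail to maintain dauer would also spend their reserves.
- Identify the puncta at each time point with DHS-3::GFP and GLO-1::GFP in separate strains, using red BODIPY. Alternatively, cross in glo-4 to remove gut granules, and see whether the puncta still form and fade as before, as droplets should. If fat persists while the dye disappears, your student's idea gains ground and lysosomal markers are worth examining.
- Knock down atgl-1 by feeding before dauer entry. Restoring both stores and survival would link depletion to death. If neither returns, test lysosomal lipolysis, which could make them both right.

For the meeting, plot whole-intestine fluorescence alongside punctum intensity, since a steady total would suggest redistribution. Repeat with three independent cultures.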